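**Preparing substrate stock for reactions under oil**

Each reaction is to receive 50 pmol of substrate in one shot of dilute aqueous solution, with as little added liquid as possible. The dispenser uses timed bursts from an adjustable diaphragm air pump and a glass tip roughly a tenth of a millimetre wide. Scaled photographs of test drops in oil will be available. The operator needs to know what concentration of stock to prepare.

1. Establish the smallest repeatable shot first, because its volume sets the concentration. Start at maximum pressure and 10 ms, expecting about 25 nL at that duration or less. Reduced pressure needs longer bursts to eject stably and roughly doubles the added liquid.
2. Calculate V = πd³/6 from the diameters of replicate drops. Use only round, whole drops, since the formula assumes a sphere.
3. Vary duration at fixed pressure to find the stable range. Overly short bursts are unreliable at every pressure.
4. Repeat at a lower pressure, because the expected figures come from one pump design. If maximum pressure gives the smaller stable drop, select its shortest stable burst. Otherwise, select the setting that reaches your volume with less scatter.
5. Divide the required amount by the measured mean volume. For 25 nL, 50 pmol requires 2 mM stock. Allow for a standard deviation of about 15% per shot, which lowering the pressure will not reduce.
6. Check fresh drops of the finished stock, because a change of fluid calls for recalibration. Adjust the concentration to match that volume, and dispense at the confirmed setting.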